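A hasty reader, seeing no fluorescent clumps in reporter cells given mouse brain extract, would declare the brain free of α-synuclein seeds, which start the protein aggregation seen in Parkinson's disease. Yet seeds can be present. The reporters keep dividing, and slowly growing aggregates may never build up enough to be seen.

Equally, a bacterium on which a phage makes no plaques may still be a host. A plaque, or clear spot in a bacterial lawn, needs successive infections to travel through agar. Measuring phage numbers in broth can reveal multiplication that the plate missed.

Both assays undercount because being active is insufficient to produce their signal.

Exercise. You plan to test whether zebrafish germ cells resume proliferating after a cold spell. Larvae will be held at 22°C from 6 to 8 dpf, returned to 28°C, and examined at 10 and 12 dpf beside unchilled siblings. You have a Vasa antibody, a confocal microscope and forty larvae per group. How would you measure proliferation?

Solution. Ask what each candidate method demands besides division. The familiar choice, an EdU bath, demands that the analogue reach a cell and enter its DNA. That is the counterpart of outpacing the reporters or crossing the agar, and failure would make recovered cells appear arrested.

At these ages, immersion can indeed miss proliferating germ cells while marking most gonadal soma, so a somatic control is insufficient. Poor incorporation is the unconfirmed explanation. Reports conflict, so check any EdU protocol in unchilled wild types whose germ cell numbers are rising.

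For the measurement itself, stain fixed larvae for Vasa and phospho-histone H3, which involves no uptake. Amplify the latter with tyramide and count nucleus-wide staining, since mitotic figures alone omit prophase. About half of control germ cells may score at 10 dpf. Compare percentages per gonad at matched stages, and confirm recovery with germ cell counts through 14 dpf.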